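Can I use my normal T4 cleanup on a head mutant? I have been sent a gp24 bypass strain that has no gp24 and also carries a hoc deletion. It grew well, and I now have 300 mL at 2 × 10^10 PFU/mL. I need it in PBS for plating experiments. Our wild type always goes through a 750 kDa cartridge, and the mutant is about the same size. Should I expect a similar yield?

Don't count on it. Size determines retention, but T4 without both gp24 and Hoc can lose infectivity while circulating through hollow fibers. Run portions over Sepharose 4B in PBS by gravity and keep the void-volume peak. You can easily afford the dilution for plating. There is little evidence on how large the loss is, so if you want the cartridge, first test aliquots repeatedly at your working settings against wild type and an unpumped sample. Compare titer × volume before and after, since a shrinking volume can conceal heavy losses.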